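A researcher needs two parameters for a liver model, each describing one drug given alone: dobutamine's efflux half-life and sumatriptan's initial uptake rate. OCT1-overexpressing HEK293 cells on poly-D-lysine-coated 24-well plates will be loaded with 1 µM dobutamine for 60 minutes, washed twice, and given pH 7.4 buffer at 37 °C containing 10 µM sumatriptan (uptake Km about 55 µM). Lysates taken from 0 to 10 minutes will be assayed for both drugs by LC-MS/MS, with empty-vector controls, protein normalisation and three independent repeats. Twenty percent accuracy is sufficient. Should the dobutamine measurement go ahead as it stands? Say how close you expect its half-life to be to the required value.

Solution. The required half-life describes dobutamine leaving cells on its own, so the test is whether sumatriptan changes that exit by more than twenty percent. Outside the cells, 10 µM against a Km of 55 µM gives an occupancy of 10/65, or about 15%. That looks tolerable, although an external substrate can accelerate efflux somewhat by helping the carrier return inward.

Released dobutamine could be taken up again, but washing and dilution into a buffer volume hundreds of times the cell volume should limit this. As a catechol, it can also oxidise or be methylated. The short sampling window limits oxidation, and the empty-vector cells give some indication of loss independent of OCT1. Neither is the main obstacle.

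Sumatriptan, however, does not stay outside. It is a cation with little passive permeability, driven by the membrane potential into a tiny volume through an overexpressed transporter. A potential of minus 60 mV supports roughly tenfold accumulation of free drug, so the cytosol could approach 100 µM within minutes. There it meets the inward-facing site that dobutamine needs in order to leave. If affinity on that face resembled the uptake Km, 50 to 100 µM would slow carrier-mediated efflux roughly two- to threefold. The inner affinity may well be weaker, and passive escape and exchange would offset some slowing, but the reassuring 15% says nothing about this competition. It would also grow during sampling, bending the decay curve. Empty-vector controls cannot reveal it, and repeats would simply reproduce it.

The dobutamine measurement should not go ahead as it stands. I expect its half-life to be too long, plausibly by half to twofold overall, and think missing the twenty percent tolerance is more likely than not, though the size is uncertain. Measure dobutamine efflux into sumatriptan-free buffer, and obtain sumatriptan's initial rate from separate wells never loaded with dobutamine, since the preload could distort that parameter too. Both values will then describe one drug acting alone.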